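# Detecting curli amyloid in gut tissue by immunoblot

## A missing band after one acid treatment

An amyloid extracted from tissue can be missed on a blot even when its purified standard gives the expected bands. Curli, bacterial fibers made mainly of CsgA, resist boiling in SDS and are routinely depolymerized with formic acid. In colon from mice infected with *Salmonella* Typhimurium, one treatment leaves anti-curli signal at the top of the gel well. After three rounds of acid, freezing and lyophilization, CsgA monomer and dimer appear in colon and cecum, though not in every animal.

If you treat once, trim off the wells and read only the monomer position, you risk scoring curli-containing tissue as negative.

The likely reason is incomplete depolymerization, which leaves fibers too large to enter the gel. Differences in curli abundance between samples could also explain the pattern, so an advantage of three rounds on identical material isn't established.

One treatment is enough to detect monomer and dimer from purified curli, although some signal stays in the well there too. A successful standard does not demonstrate recovery from tissue.

## A workable three-round extraction

1. Grind cecum and colon separately under liquid nitrogen. Boil 50 mg of powder in 500 µL of 1× SDS sample buffer for 10 minutes.
2. Spin at 25,000 × g for 5 minutes and wash the pellet twice with water.
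3. In a fume hood, add 500 µL of 90% formic acid. Freeze at −80°C for 1 hour and lyophilize for 24 hours in acid-compatible equipment. Perform this step three times in total.
4. Resuspend in 50 µL of 1× sample buffer, spin at 25,000 × g for 2 minutes, and load 20 µL of supernatant without boiling.
5. Keep the wells and stacking gel attached during transfer, then probe with polyclonal anti-curli serum.

Run acid-treated purified curli to locate monomer and dimer. Include identically processed tissue from uncolonized animals, since well signal could be nonspecific.

## Scoring tissue without CsgA bands

Signal confined to the well is inconclusive, and even an empty lane and well do not exclude curli.

Whether this behavior extends to other tissues or organisms, including *E. coli*, isn't established. To see whether extra rounds help your samples, split one tissue powder expected to contain curli into equal aliquots and compare one round with three on the same blot. Stronger subunit bands after three mean that one round under-detects.

By default, use three rounds for gut tissue, blot the wells, and report missing bands as "CsgA not detected" rather than "curli absent."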